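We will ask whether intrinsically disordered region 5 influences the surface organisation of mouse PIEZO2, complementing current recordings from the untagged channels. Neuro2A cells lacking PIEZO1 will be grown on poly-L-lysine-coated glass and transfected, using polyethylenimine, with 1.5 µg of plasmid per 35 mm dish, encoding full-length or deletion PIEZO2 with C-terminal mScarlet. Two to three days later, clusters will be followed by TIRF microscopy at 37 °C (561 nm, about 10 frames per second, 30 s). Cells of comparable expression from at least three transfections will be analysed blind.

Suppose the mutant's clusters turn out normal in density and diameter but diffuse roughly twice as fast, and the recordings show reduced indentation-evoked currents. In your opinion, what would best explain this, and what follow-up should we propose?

Comparing your movies with your recordings assumes that tagged and untagged channels behave alike. Terminal fluorescent tagging was established largely on proteins with an accessible end that tolerates extra bulk. PIEZO2's C-terminus lies near the pore, so interference is conceivable, but it is cytoplasmic, mScarlet is monomeric, and C-terminal PIEZO fusions generally remain mechanosensitive. Both imaged constructs also carry the tag, so it would have to affect the mutant selectively to create a twofold difference. That is unlikely.

Reduced surface delivery could also lower currents, but normal cluster density and diameter at comparable expression argue against a large trafficking defect.

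I think the best explanation is that region 5 helps couple PIEZO2 to the cortical cytoskeleton, directly or through a partner. Losing that link would free clusters to move and weaken force transmission during indentation, while sparing cluster assembly. I would propose cell-attached pressure-clamp and single-channel recordings, where preserved stretch responses and conductance would indicate an intact channel with defective coupling. Then disrupt actin with cytochalasin D or latrunculin, which should shift wild-type mobility and indentation currents towards mutant values while affecting the mutant less. Comparative proximity labelling could then identify the tether.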